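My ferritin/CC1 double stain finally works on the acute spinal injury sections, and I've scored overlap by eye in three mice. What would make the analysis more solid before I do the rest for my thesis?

First, score grey and white matter separately. A day after contusion, nearby grey matter neurons can become CC1-positive, making their ferritin look oligodendroglial. Check injured sections with NeuN, and require nuclear SOX10 alongside CC1 in grey matter, or restrict oligodendrocyte claims to white matter.

Replace overlap by eye with blinded cell counts using a fixed rule. Identify CC1 cells with a DAPI nucleus while the ferritin channel is hidden, then measure ferritin in each against a threshold set from controls. Report the percentage positive and the intensity at set distances from the epicentre, treating each mouse as one replicate and including uninjured cords.

Use confocal stacks with constant settings, because ferritin-rich microglia and macrophages can sit against oligodendrocytes and mimic overlap. Adding Iba1 on a few sections will show how often. Include single-stain controls and an injured section without primaries, since blood autofluoresces.

Rescore your first three mice this way, and have a colleague count a subset before you do the rest.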